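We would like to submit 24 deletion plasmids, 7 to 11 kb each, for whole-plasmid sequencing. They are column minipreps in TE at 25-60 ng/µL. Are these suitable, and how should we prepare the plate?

Most should be suitable. Column minipreps of 7 to 11 kb are routine for nanopore whole-plasmid sequencing, but your weakest samples are borderline. Providers commonly ask for around 10 to 20 µL at 30 to 50 ng/µL, so check your provider's minimum and whether they accept TE.

Measure by Qubit or a similar dye assay if those figures came from a NanoDrop, which often overestimates miniprep DNA. Standard TE contains 1 mM EDTA, which can interfere with library preparation, so 10 mM Tris at pH 8 to 8.5 or water is preferred. Low-EDTA TE is usually fine. If you need to exchange the buffer or raise the concentration, do a bead or column cleanup and elute in about 20 µL of Tris. Avoid drying the samples down, as that concentrates the EDTA too. For any still too dilute, repeat the miniprep with more culture and elute in 30 µL of warm Tris.

Use a skirted 96-well PCR plate unless the provider specifies otherwise. Bring the samples to the requested concentration, diluting with Tris, and load one plasmid per well, typically 15 to 20 µL. Fill A1 to H3 by columns, or follow the order on their form, and make sure the sample sheet matches exactly. Close with strip caps or a firmly applied foil seal, spin briefly, label the skirt and pack it in a padded box. Room temperature shipping is fine. Keep some of each prep for repeats.

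Have an expected sequence ready for each construct, since related deletions are easily swapped. When the results arrive, check each junction and reading frame, and look at the read length histogram for a second peak, which can reveal leftover parent plasmid or a dimer. Confirm any apparent single-base indel in a homopolymer by Sanger sequencing before discarding the clone.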